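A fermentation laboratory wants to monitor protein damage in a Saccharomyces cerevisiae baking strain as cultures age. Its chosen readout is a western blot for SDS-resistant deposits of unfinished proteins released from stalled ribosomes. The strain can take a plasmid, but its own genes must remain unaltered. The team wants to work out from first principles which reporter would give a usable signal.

Pick a carrier that stays plentiful after losing its lysines. Visible deposits require chains that both receive CAT tails and accumulate. Active Ltn1 targets lysines, so replacing them with arginine favours tailing. However, that replacement depletes GFP, which can therefore be tailed yet show no deposits. Protein A ZZ tolerates it, so express tagged, lysine-free ZZ on a message cleaved by a hammerhead ribozyme before any stop. This pairing has only qualitative support. In your strain, confirm that stop-codon controls with and without lysines match, and that the stalling version gives a slow smear.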